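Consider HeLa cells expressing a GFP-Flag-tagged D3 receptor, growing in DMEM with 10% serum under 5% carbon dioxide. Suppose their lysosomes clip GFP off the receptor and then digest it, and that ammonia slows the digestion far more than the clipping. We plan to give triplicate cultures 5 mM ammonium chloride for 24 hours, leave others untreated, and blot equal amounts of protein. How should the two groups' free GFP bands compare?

Let's draw free GFP as a pool, with clipping flowing in and digestion flowing out. Its steady level is the clipping flux divided by the digestion rate constant. Ammonia narrows the outlet far more than the inlet, so the pool grows.

What else differs between our dishes? Ammonium chloride is a weak acid, so we might be acidifying the medium. But with a pKa near 9.2, only about 1–2% is deprotonated at culture pH, releasing roughly 0.1 mM acid into tens of millimolar bicarbonate. We'd need a shift of several tenths of a unit to rival ammonia's direct action on lysosomes, and we'd expect hundredths at most. Standard DMEM runs slightly alkaline under 5% carbon dioxide, but both groups share that. The added 10 mOsm or so is only about 3% of the total.

Does equal protein loading really cancel differences in the amount of material? It corrects for cell number, though not for receptor expression per unit of protein. Expression would have to fall about as much as GFP survival rises to erase the effect, and we have little reason to expect that at this dose. Also, because we're blotting denatured protein, acid quenching of GFP fluorescence doesn't enter the comparison.

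We should therefore see a stronger free GFP band, near 27 kDa, in the ammonium chloride cultures, and a fainter one in untreated cells. The fold increase depends on the actual rates, and it reflects longer survival of the clipped GFP, even if clipping itself has slowed a little.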